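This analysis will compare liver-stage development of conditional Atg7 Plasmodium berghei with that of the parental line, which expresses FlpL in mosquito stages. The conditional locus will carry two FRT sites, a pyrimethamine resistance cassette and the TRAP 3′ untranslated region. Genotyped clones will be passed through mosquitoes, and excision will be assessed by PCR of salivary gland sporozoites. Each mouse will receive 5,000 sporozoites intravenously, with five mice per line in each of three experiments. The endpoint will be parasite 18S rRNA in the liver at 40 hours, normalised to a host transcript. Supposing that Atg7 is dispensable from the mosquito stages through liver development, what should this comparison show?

I'll follow the parasites from the clone to the final ratio. They first grow in blood with the modified locus intact, and here I wonder whether the FRT sites, cassette or TRAP untranslated region could impose a cost of their own. The obvious route is altered Atg7 expression. However, a severe blood-stage defect would show while recovering and expanding the clones, and from the mosquito onwards we are supposing that Atg7 is unnecessary, so misexpressing it should matter little. A liver defect would need something separate, such as disturbance of a neighbouring gene. That is possible, but these are routinely tolerated elements, and nothing here suggests the severalfold cost that would stand out from variation between mice.

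In the mosquito, FlpL excises the flanked sequence, and both lines carry any burden of the recombinase. Some parasites may escape excision, and some may retain protein made earlier. Either could hide a real requirement, but if Atg7 is dispensable, excised and unexcised parasites develop alike and their proportions don't change the prediction.

Next come dissection and injection. Counting out 5,000 sporozoites removes any difference in mosquito yield. Some will die or be cleared by the spleen, but that fraction should be similar for both lines. Those reaching hepatocytes multiply thousands of times, so by 40 hours their rRNA swamps anything left from the inoculum. Merozoite release has not yet begun, so little signal has left the liver, and the host transcript corrects for RNA input.

I therefore expect similar normalised 18S rRNA in both lines, with a conditional-to-parental ratio near 1, alongside PCR showing substantial excision in the conditional sporozoites. That would support normal invasion and liver growth up to 40 hours, although it would not test the final formation and release of merozoites.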